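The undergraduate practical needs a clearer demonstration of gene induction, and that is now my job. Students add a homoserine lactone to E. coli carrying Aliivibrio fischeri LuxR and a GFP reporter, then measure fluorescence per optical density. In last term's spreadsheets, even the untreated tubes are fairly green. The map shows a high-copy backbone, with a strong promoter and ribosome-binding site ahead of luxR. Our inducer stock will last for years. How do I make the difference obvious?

Boosting GFP would brighten the untreated tubes too. The likelier trouble is far too much LuxR, which can switch on the reporter unprompted while also limiting peak brightness. I'll start with BBa_B0033 ahead of luxR, aiming for about one hundredth of the translation, and keep the reporter as it is. That could darken the controls and brighten the treated tubes together. The curve's midpoint should shift upward, so students will simply add more inducer. I'm extrapolating from the related activator BjaR, so I'll run old and new dose responses before rewriting the handout.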